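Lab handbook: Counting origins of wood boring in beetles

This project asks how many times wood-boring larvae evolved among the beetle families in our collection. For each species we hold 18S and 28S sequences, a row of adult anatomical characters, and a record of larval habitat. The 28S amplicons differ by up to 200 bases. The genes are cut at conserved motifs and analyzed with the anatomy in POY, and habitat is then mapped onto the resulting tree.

Ribosomal RNA gains and loses bases around a conserved folded core. Given whole unaligned fragments, POY can shift bases to suit anatomy, even under equal costs, hiding conflict that could change your count.

1. Align to secondary-structure templates, confirming stems by compensatory substitutions, because this evidence is independent of anatomy.
2. Load confident regions as prealigned, gaps included, so they cannot move.
3. Leave only ambiguous regions unaligned, each separately, to confine optimization.
4. Keep non-homologous helices in different fragments to prevent false matches.
5. Search with anatomy before mapping habitat, since the count depends on that tree.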